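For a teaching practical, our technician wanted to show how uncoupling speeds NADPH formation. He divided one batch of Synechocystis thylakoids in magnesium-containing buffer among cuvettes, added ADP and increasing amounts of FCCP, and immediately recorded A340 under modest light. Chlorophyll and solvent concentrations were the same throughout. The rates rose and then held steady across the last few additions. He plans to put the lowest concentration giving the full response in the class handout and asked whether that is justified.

Yes, his choice is justified. The time to distrust such a plateau is when cyanobacterial membranes have been uncoupled by EDTA stripping. That treatment removes phycobilisomes along with F1, so in weak light the higher doses sacrifice light capture while relieving backpressure, and the antennae need replacing before comparison.

Here the uncoupler was FCCP, added directly to portions of a single batch. It carries protons across the membrane without stripping off the antennae. Any phycobilisomes lost during isolation are missing equally from every cuvette, so antenna content does not vary with dose, and adding purified antennae is unnecessary for his question.

He should subtract the dark drift from each initial slope and divide by the corrected slope of the solvent-only control. After repeating the series, he can specify the smallest FCCP concentration that consistently gives the maximum ratio. Going much higher offers no benefit and can inhibit electron transport. The handout should state the light intensity and chlorophyll concentration so that students work under the same conditions.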